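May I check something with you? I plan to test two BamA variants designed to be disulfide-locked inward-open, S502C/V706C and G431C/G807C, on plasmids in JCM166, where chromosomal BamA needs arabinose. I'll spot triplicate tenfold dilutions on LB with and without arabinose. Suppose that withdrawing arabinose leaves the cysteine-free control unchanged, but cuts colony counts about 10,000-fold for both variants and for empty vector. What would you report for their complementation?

Let me start with what withdrawing arabinose does. It shuts off chromosomal BamA, so colonies form only if the plasmid copy can do the essential job. The cysteine-free control is unaffected, which shows that the plasmid supplies enough working protein. Empty vector drops about 10,000-fold, so depletion works, and the few survivors are probably escapers. Both variants drop just as far, leaving no sign of partial rescue.

Could the cysteines themselves spoil folding or assembly, regardless of any disulfide? They could, and if you later want to claim that locking is the cause, you would need evidence such as single-cysteine controls, protein levels and rescue by a reducing agent. But you're asking whether these proteins support growth, and a misfolded protein and a locked one would both score as failing. That distinction can't change the complementation result.

I would report that neither S502C/V706C nor G431C/G807C complements BamA depletion on LB. Both plate at roughly 10⁻⁴ efficiency without arabinose, like empty vector, while the cysteine-free control complements fully.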